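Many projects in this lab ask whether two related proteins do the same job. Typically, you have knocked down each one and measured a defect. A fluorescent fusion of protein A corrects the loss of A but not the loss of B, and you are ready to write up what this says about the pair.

1. Withhold any claim of non-redundancy. A tag can leave enough function for A's own job but too little for B's, so self-rescue cannot validate the failure.
2. Repeat both knockdowns with empty vector, the fusion, and knockdown-resistant, untagged A or B, alongside undepleted controls. Removing the tag can reverse the answer.
3. Immunoblot, because dose also affects rescue.
4. If untagged A replaces B, report substitution at that level. Infer a B-specific function only if adequately expressed, untagged A rescues itself yet fails where B succeeds.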